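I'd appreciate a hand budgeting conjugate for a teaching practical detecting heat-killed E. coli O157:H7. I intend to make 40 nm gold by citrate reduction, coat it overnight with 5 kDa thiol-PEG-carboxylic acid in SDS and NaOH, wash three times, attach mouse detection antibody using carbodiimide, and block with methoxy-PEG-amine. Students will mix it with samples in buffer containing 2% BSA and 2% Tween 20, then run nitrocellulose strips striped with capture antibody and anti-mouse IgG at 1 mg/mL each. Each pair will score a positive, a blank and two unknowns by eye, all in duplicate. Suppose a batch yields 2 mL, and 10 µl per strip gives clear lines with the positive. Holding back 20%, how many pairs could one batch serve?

I'll start with what each pair uses. A positive, a blank and two unknowns make four samples, so duplicates mean eight strips. At 10 µl per strip, that is 80 µl of conjugate per pair.

That budget only helps if the strips distinguish positives from blanks, so I wonder whether the coated gold could stick directly to the capture antibody and colour the test line without bacteria. Clear lines with the positive wouldn't exclude that. To spoil scoring by eye, though, enough gold would have to stick to make a visible line on the blank. A 5 kDa PEG layer strongly resists protein adsorption, the methoxy-PEG-amine caps leftover activated carboxyl groups, and 2% BSA with 2% Tween 20 further suppresses weak binding to both antibody and membrane. The anti-mouse IgG will bind the conjugate without bacteria, but that is its job as the control line. I see no particular reason to expect false positives or to budget for extra repeats, and the planned blanks would reveal any.

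I also wonder about dispensing losses, since small aliquots leave liquid in tubes and tips. Roughly 5–10 µl lost per pair would total 100–200 µl across twenty pairs, which fits comfortably inside the 400 µl held back. Losses during washing and coupling are already accounted for in the 2 mL yield.

Holding back 20% leaves me 1,600 µl, enough for 160 strips, so one batch serves 20 pairs. I would give each pair about 90 µl, taking the extra from the reserve, which still leaves 200 µl for demonstrations and repeats.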